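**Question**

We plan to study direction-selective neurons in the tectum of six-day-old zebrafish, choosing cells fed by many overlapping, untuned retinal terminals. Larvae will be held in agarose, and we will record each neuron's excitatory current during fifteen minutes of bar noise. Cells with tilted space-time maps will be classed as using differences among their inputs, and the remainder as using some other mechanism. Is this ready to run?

**Model answer**

The classification judges parts by their aggregate, and a mixture needn't resemble its ingredients. Mice that switch choices after errors when attentive can seem to repeat errors once their inattentive spells are averaged in.

Here the ingredients are retinal terminals. Each bar stimulates several, blending their spatial profiles, so cells that do use input differences could be assigned to the remainder.

The plan is therefore not ready. In feedforward models, field size, orientation and surround can each generate selectivity approaching that from kinetics, while leaving no telltale postsynaptic pattern. For the tectum this is a suspicion, which mapping the inputs would test.

Build the study around glutamate imaging of small dendritic regions. Choose bar width and update rate from pilot responses, and use several orientations. Measure each input's timing, width and surround against its position on the preferred axis. Classify a cell only after testing whether its summed, fitted inputs predict held-out responses to motion at several speeds.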